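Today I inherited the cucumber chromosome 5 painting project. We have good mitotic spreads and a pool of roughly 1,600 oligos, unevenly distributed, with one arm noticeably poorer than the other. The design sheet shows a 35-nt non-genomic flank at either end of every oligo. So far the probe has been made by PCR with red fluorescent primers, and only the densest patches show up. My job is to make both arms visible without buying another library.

The essential step is to order four secondary oligos: both flank sequences and both reverse complements. The design sheet tempts me to stop at two, but it shows only one strand. PCR supplies the other, which also binds the chromosome and brings two different docking sites.

Each strand gets one primer dye and up to two more per occupied flank. With half the sites filled I could average three, and with all of them filled I could reach five. Those are ceilings, so I should not promise that ratio in the images.

Putting complementary oligos in one tube feels wrong, and some may well pair up. Even so, the extra sites should make the paint brighter, particularly on my poor arm.

Here is my bench plan.

1. I will drop the 2 nt at the inner edge of each flank to accommodate the dye. The resulting 33-mers and their reverse complements will carry our red fluorophore on both ends.
2. I will combine the four into a 10 µM working solution.
3. I will amplify with the labelled 20-nt flank primers and purify on a column. I can skip exonuclease treatment, as the duplex probe should be about as bright as single-stranded preparations covering both strands.
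4. I will put about 1 µL of probe and 1 µL of working solution into our formamide, SSC and dextran sulfate mix, for 18–20 µL in all.
5. I will denature that mixture, add it to a denatured slide, hold it at 37°C overnight and wash as usual. There is no second hybridization.

Since the method rests on little direct evidence, my first run will include slides with zero, two and four secondaries, all exposed identically. Brightness should climb in that order. I will judge success on the poorer arm and adjust amounts if background rises. Repetitive stretches with no oligos will still be gaps.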